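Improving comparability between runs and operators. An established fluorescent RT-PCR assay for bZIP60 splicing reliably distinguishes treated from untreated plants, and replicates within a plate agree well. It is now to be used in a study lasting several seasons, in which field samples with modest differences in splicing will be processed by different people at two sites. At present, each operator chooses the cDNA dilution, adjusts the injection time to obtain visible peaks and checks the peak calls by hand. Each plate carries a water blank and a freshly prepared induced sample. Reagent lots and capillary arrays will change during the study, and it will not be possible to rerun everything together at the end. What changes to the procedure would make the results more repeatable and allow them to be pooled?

The most useful change is to run the same calibrators on every plate. A freshly induced sample varies biologically, so it cannot reveal assay drift. Prepare large pools of RNA with low, middle and high splicing across the field range, and store single-use aliquots at minus 80 °C at both sites, making enough for the whole study plus half again. Take them through reverse transcription in duplicate with each batch. Keep the water blank, and add a no-RT control and a fixed mixture of cloned spliced and unspliced templates to distinguish PCR or instrument drift from RT drift.

If field splicing is low, also run replicates of one genomic DNA stock on each plate, matched to the samples' unspliced input. PCR can make a small spliced-size peak from unspliced bZIP60, which blanks cannot reveal. Correct each spliced fraction f for the genomic fraction b as (f − b) / (1 − b), and treat samples within three standard deviations of that background as not detected.

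Next, replace operator choices with one written protocol. Fix the RNA input, RT conditions, cDNA dilution, cycle number below plateau and injection settings. Use a dilution series on each instrument to define the peak heights over which the spliced fraction stays constant. Samples outside that window should be repeated at a predefined dilution or input, since saturation and weak peaks both distort the ratio. Use shared automatic peak bins and thresholds, calculate from areas, and allow manual edits only when blinded and logged.

Before starting, have every operator process the same 10 to 20 blinded samples on three separate days, including some from tissue. This shows whether assay variation is small enough for the differences you expect. Set acceptance limits from those runs, chart the controls and repeat plates that fall beyond three standard deviations. At each lot or array change, run the controls and about ten retained samples under both old and new conditions, and exchange samples between sites each season.

Randomise treatments across plates, operators and sites, because confounded batches cannot be corrected afterwards. Standardise tissue, time of day and time to freezing too, as heat alone induces splicing. Finally, analyse logit-transformed fractions with plate and site in the model, treating non-detects as censored and including the calibrators to link seasons, and keep the raw traces and spare RNA.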